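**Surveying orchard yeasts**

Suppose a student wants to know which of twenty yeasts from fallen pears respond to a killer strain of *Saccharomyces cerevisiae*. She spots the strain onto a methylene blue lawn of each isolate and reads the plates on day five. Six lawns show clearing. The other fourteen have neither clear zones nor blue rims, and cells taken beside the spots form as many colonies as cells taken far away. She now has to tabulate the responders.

Reporting fourteen nonresponders could undercount the yeasts that react. Clearing, staining and colony counts all measure inhibition or death, so all three can miss living cells that elongate and form a late, white, raised halo. Keep the plates, then compare cell shape under the microscope beside the producer, in distant lawn and beside a toxin-cured derivative. Timing is poorly established, so let a known halo-forming pair set the endpoint. Credit the toxin only with changes absent around the cured strain. Record "no response detected" only when late readings, with working controls, show no inhibition, death or shape change.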